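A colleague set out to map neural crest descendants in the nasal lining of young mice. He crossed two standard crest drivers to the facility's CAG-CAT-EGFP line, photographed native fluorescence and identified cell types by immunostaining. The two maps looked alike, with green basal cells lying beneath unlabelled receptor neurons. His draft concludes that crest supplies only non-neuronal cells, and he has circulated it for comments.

The conclusion is premature, because both maps depend on one reporter working in neurons. Basal cells produce receptor neurons, so green progenitors without green progeny should raise doubts. This transgene can give exactly that pattern under P0-Cre or Wnt1-Cre, although some neurons are labelled when P0-Cre is paired with ROSA26-lacZ.

The essential revision is to repeat the crosses with ROSA26-lacZ, which changes both locus and promoter. Any negative then needs two supports. The reporter must recombine during the period of driver activity, and it must remain detectable in that cell type at the age examined. For the latter, an early ubiquitous Cre should label close to every OMP-positive neuron.

He should also detect both reporters with antibodies against Cre-negative controls, since comparing native fluorescence with amplified staining confounds reporter and sensitivity. If they disagree, he can sort the dark neurons for genomic PCR. A recombined allele indicates failed expression or detection, while an intact one cannot exclude past Cre exposure.

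Experience elsewhere is mixed, so he must test the discrepancy in his own material.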